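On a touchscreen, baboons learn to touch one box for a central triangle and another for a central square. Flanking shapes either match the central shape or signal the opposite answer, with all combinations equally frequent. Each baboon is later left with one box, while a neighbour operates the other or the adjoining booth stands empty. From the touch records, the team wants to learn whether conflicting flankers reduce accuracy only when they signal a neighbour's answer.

Let H be the touch rate for the baboon's own central shape and F the rate for the other. Half the trials require touching and half require withholding, so accuracy = (H + 1 − F)/2. Two-choice training can leave H = F = 1, giving 50% under either flanker type. Simple subtraction then yields zero however distracting the flankers are.

Therefore, measure both rates first. If both approach one, reward correct touching and withholding until they clearly separate, then rerun all conditions. Interference may emerge without a neighbour. Evidence from related tasks is mixed, so verify this by retesting.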